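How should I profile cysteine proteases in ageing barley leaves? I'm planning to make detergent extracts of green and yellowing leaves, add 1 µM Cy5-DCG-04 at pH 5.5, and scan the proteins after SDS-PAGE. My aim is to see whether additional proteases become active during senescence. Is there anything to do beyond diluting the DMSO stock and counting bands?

Yes. Start with base-treated probe, and include an inhibitor control. In Triton extracts of ring-stage Plasmodium falciparum, the standard ethyl ester probe labels various proteins that aren't active cysteine proteases, so a raw band count overstates their number. NaOH pretreatment improves specificity there. Whether it helps in plants or protease-rich samples is unsettled, so build a check into your first gel.

Combine 1 µl of 1 mM probe, 8 µl of water and 1 µl of 100 mM NaOH, and wait 1 h. Preincubate leaf extract for 30 min with or without 10 µM ALLN. Dilute the treated probe a hundredfold into each portion and label for 1 h at room temperature and pH 5.5. Prepare the same pair with untreated probe, then scan all four lanes on one gel at equal protein loading.

You want treatment to retain the bands that ALLN removes while fading the rest. If the untreated probe is already clean in both leaf types, you can drop the NaOH. Otherwise, carry on with treated probe once it passes that check, and score only ALLN-sensitive bands.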